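One mild amino acid change in a cullin, the scaffold of a complex that tags proteins for destruction, can leave assembly and activation normal. Yet the target survives, probably in part because the complex grips it poorly.

Engineered T cells can likewise stain well for a tracking marker while the receptor encoded on the same transcript is nearly absent, and nobody knows why. In both of today's readings, a convenient check vouches for something it never measured.

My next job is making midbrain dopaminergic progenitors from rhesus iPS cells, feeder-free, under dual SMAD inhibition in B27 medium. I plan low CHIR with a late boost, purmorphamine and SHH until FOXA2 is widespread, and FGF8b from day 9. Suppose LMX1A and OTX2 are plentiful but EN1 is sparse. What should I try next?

My schedule also trusts an intermediate sign, which can persist when a further step fails. FOXA2 is my assembled complex or tracking marker, and EN1 co-expression is the outcome it can't guarantee. If I took it as clearing Hedgehog, I might spend months adjusting only WNT and FGF8.

In human cultures, prolonged purmorphamine can markedly raise the EN1-positive share while FOXA2, LMX1A and OTX2 shares hold still. The mechanism is unknown, and in rhesus cells this is only a suspicion. I'll compare my planned withdrawal with 2 µM purmorphamine from day 1 through patterning, in three differentiations, fixing harvest day and all other factors. If withdrawal is responsible, continuous treatment should give more EN1/LMX1A double-positive nuclei with FOXA2 and OTX2 intact.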